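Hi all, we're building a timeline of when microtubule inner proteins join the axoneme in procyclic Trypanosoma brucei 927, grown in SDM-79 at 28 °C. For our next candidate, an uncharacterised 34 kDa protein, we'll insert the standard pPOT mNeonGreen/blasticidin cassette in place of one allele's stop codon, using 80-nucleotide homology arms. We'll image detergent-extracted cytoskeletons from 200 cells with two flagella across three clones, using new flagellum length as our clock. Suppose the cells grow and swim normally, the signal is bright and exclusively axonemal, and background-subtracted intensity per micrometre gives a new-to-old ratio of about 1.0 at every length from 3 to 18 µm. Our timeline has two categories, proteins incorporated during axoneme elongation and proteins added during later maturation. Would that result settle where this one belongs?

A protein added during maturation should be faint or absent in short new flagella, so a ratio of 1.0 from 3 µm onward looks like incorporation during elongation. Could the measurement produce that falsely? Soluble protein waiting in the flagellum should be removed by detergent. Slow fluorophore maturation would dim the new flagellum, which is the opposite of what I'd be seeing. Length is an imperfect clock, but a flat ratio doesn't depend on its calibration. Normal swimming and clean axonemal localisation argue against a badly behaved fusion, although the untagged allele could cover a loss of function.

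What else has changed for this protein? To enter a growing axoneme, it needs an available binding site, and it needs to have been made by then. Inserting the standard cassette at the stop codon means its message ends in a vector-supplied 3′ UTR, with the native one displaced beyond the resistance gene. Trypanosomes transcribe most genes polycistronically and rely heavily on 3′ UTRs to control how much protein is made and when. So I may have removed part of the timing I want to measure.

A protein normally made late could now be made early and fill empty sites as the axoneme grows. All three clones would agree, since they share the construct.

Would restoring the UTR be enough? It would address the message, but the protein would still carry a fluorophore nearly its own size on the same end. If that end takes part in an interaction that delays loading, both versions could enter early and still reach the right place. A useful second line therefore has to free the C terminus as well as keep the native 3′ UTR. Tagging the N terminus does both. It may perturb the protein in its own way, but two different constructs are less likely to share an artefact.

I can't tell from these observations whether either problem affects this protein. I can tell that a truly early protein and a mistimed fusion could give the same images, so the result wouldn't settle its category.

I'd leave it unassigned, make the N-terminal line with the same mNeonGreen, and measure the ratio over the same range of lengths. If it also stays near 1.0, I'd place the protein in elongation. If it favours the old flagellum, I'd suspect late addition and resolve the disagreement by antibody staining of wild-type cells.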